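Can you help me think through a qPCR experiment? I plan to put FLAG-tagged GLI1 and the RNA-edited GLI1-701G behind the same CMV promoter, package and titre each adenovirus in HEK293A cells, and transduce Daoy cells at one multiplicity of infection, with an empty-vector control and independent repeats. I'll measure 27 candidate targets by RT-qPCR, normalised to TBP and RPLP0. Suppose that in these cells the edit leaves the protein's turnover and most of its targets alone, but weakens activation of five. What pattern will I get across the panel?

I'll follow GLI1 from virus to Ct value. The edit is encoded in the viral DNA, so it survives packaging. Both stocks are titred in the same cells and share a capsid, so any difference in entry between HEK293A and Daoy applies to both. The same promoter then drives almost identical transcripts, and protein turnover is stipulated to be equal.

Could I still end up with unequal protein doses? Titration error could leave a modest mismatch, but one codon is unlikely to change translation much. A dose difference would tend to shift the responsive targets broadly in one direction. To mimic a selective effect, it would have to be substantial, with just those five remaining dose-sensitive while the others were saturated. That seems unlikely with matched stocks, and a FLAG blot would check it.

I also wonder whether cellular ADAR could convert some unedited transcript into the edited form. That would narrow the gap, but erasing it would require editing most of an abundant, CMV-driven message, which I wouldn't expect. Downstream, each target passes through the same extraction, reverse transcription and primers in both groups, so those losses cancel, while TBP and RPLP0 correct for input.

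I expect about 22 candidates to behave alike with both constructs, with edited-to-unedited ratios near one. Those that respond to GLI1 will rise equally over empty vector, and any that don't will stay flat. The five affected targets will be induced less by GLI1-701G, with a halving appearing as about one extra cycle in normalised Ct.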